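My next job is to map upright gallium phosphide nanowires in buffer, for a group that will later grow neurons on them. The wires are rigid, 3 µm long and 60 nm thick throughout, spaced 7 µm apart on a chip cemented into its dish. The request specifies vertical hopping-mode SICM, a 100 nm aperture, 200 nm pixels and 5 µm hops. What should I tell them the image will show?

Sample movement is the usual trouble in liquid, but rigid wires on a cemented chip should stay put.

What bothers me is the shape: a tiny end, and then nothing but sides parallel to the approach. A probe that waits for a set change in signal reports the first surface that produces that change. This needn't be the first surface it passes.

Sharp silicon needles can be absent from vertical SICM images, probably because their steep walls barely impede the ion current. These wires have no taper at all, and their ends are smaller than the aperture and under a third of a pixel. I therefore suspect that the pipette will descend to the chip and draw an empty floor, and the group will think that the wires have fallen off. It is only a suspicion, since the silicon evidence is slim and the material here is different.

I'll tell them that steep, sharp features may disappear rather than broaden, and that the approach angle may decide which. To settle it, I'll take an array already verified by electron microscopy and scan it vertically, then with the pipette and hopping axis 33° above the surface. The angled scan needs hops over 5.5 µm, so I'll use 7 µm, and should cast shadows about 4.6 µm long. I'll correct its slope and rotate it into chip coordinates before measuring. If orientation is the problem, the wires should appear at their known spacing only when I tilt. Then the array goes back for electron microscopy, in case the pipette has touched them sideways.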